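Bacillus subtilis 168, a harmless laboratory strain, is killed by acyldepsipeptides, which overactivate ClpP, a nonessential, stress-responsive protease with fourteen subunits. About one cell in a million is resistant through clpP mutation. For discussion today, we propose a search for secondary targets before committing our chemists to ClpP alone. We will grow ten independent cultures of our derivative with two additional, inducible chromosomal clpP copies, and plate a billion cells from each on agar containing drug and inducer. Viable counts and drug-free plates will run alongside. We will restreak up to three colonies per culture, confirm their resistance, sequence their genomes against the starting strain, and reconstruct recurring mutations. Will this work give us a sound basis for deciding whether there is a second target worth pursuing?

Extra clpP copies should suppress ordinary loss-of-function resistance. At one in a million, a billion cells would normally yield about a thousand colonies, whereas independently losing three copies is vanishingly rare. Losing induction and the native gene together would also be uncommon, around one in a trillion if each occurs at a similar frequency, against ten billion cells plated. Early mutations could fill a plate with siblings, but ten independent cultures handle that adequately.

The copies are not fully independent at the protein level, however, because their products assemble together. If one allele makes a defective subunit that still assembles and supplies a third of the pool, the fraction of wholly normal fourteen-subunit complexes is two thirds to the fourteenth power, about 0.3 percent. How much activity survives depends on how strongly each defective subunit impairs its neighbours, but a single dominant mutation could plausibly give resistance. Even at one in a hundred million, such mutants would supply about ten colonies per culture and could fill the three places sampled. Sequencing would identify them, yet their recurrence might be misread as evidence that ClpP is the only target.

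A deeper difficulty is that ClpP activation is sufficient to kill. A cell with a resistant version of a second target would still contain three clpP copies and would still die. The selection therefore favours changes that blunt ClpP killing or reduce drug exposure, such as altered regulation or efflux. Reconstruction would confirm that these cause resistance without showing that they affect another target. The screen could thus give much the same result whether or not one exists.

As designed, the work is very unlikely to settle the decision. Since ClpP is nonessential, measure drug susceptibility in a clean clpP deletion beside its parent, up to the highest soluble, relevant concentration. Reproducible inhibition of the deletion would justify looking for a second target in that background, while its absence would support committing the chemists to ClpP.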